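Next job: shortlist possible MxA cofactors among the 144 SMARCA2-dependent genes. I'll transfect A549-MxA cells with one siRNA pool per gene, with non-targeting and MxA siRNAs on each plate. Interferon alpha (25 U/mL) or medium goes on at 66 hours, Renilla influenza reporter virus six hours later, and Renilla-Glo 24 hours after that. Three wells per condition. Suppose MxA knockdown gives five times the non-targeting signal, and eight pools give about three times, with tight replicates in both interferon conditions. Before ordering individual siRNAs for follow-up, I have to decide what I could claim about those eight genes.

A reporter siRNA screen relies on transfectable, infectable cells whose numbers stay comparable, so that light tracks viral gene expression. A549 cells suit this well, although some pools may cause damage over four days. Dead or sick cells generally make less viral luciferase, however, and these hits make more. Toxicity would have to triple output despite cell loss, so it is much likelier to hide hits than to create these eight.

The method also relies on each pool acting through its intended target. Off-target silencing can produce threefold effects and would repeat faithfully across wells and interferon conditions. Some hits may therefore drop out, which is exactly what the planned individual siRNAs will test.

Reading a hit as an MxA cofactor would further require MxA to be the only restraint on the virus. The fivefold control shows that MxA is active, but A549 cells have other defences, and SMARCA2-dependent genes may well include independent antiviral factors. The effect without added interferon shows that the treatment is unnecessary, but does not establish dependence on MxA. This limits the mechanistic claim while leaving the shortlist useful.

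The supportable claim is that pools against eight genes raise influenza reporter activity about threefold in A549-MxA cells, with or without added interferon, compared with fivefold for MxA knockdown. They are candidate antiviral factors and possible MxA cofactors, and ordering individual siRNAs is justified. Testing those in matched cells lacking MxA, alongside an MxA immunoblot, will distinguish cofactors from independent restriction factors and genes that maintain MxA levels.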